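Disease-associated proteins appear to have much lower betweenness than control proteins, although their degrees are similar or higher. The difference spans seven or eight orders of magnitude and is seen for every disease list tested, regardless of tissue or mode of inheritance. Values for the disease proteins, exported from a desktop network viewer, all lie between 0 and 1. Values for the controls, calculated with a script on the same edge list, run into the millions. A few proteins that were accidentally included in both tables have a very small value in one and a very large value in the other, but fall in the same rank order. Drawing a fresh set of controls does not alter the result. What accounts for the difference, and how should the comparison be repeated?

The two tables almost certainly use different scales: the viewer reports normalised betweenness, while the script reports raw values. The shared proteins show this, because the same protein in the same network cannot have two values under one definition, and rescaling preserves rank order.

For an undirected network of n nodes, normalisation divides by (n - 1)(n - 2)/2. That is about 12.5 million for 5,000 nodes and 50 million for 10,000, which fits the gap you see.

To repeat the comparison:

1. Confirm the factor by dividing the raw value by the viewer value for each shared protein with nonzero betweenness. The ratio should be constant and match the formula. A twofold discrepancy suggests that pairs were counted in both directions. Other discrepancies suggest a different n, since some viewers, including Cytoscape, normalise within each connected component.
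2. Build one undirected graph, remove self-loops and duplicate edges, and keep the largest connected component. Small components can otherwise give unimportant proteins normalised values near 1.
3. Calculate betweenness for every protein in one run, using `betweenness(g, directed = FALSE, normalized = TRUE)` in R's igraph or `betweenness_centrality(G, normalized=True)` in NetworkX. Take both groups from that single table. This is safer than rescaling the export, which may have rounded small values to zero.
4. Remove disease proteins from the control pool, then draw 1,000 to 10,000 control sets of the same size, matched on degree, because betweenness rises steeply with degree. Matching on publication count as well helps address study bias.
5. Compare each disease list's median with the distribution of control medians, report the effect size and empirical p-value, and correct for the number of lists tested. Before attributing any remaining difference to disease, also compare with non-disease sets matched on broad GO process terms, since disease proteins concentrate in functions with their own network positions.

If the ratios in the first step vary, compare node and edge counts and the direction and weight settings in both tools. Expect the huge deficit to disappear after recalculation. With similar or higher degrees, the disease proteins will probably have similar or higher betweenness than your original controls.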